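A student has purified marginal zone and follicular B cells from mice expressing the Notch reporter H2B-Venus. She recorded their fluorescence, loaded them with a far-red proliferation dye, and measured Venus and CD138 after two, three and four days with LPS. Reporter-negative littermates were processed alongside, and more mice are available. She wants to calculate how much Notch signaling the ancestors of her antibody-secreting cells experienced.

Begin with what the detector sees. Measured intensity M is background B plus reporter fluorescence. If a founder carries signal F0, and the protein is neither made nor removed, n divisions give

M − B = F0/2^n.

It is tempting to solve for F0 and call it Notch history. However, about half of marginal zone cells are already dim while expressing abundant Hes1. They also show more Ki-67, Irf4 and Blimp1, so F0 can understate signaling in the likeliest plasmablast precursors.

The equation also has no term for cell state, although differentiation might remove reporter. Allowing for this gives

M − B = Q × F0/2^n,

where Q captures net departure from dilution. Each term needs its own measurement.

1. Obtain B from similarly treated, similarly gated littermate cells, because activation changes autofluorescence.
2. Examine F0 in each starting subset. Where there are two peaks, gate at the valley and report the dim percentage and bright median. An overall median could describe neither population.
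3. Obtain n by plotting Venus against the dye. Most cells should fade with division, while a few stay bright.
4. Hold n constant and bin by CD138. If dilution alone set brightness, the bins would have equal Venus-low fractions. Expect the fraction to rise with CD138 instead, which could reflect smaller F0, smaller Q or both.
5. Check what brightness means by measuring Hes1 or Dtx1 in dim and bright fractions. High expression cannot prove ongoing Notch activity, since these genes have other inputs. In plasma cells, falling Notch2 and target transcripts support true shutdown.
6. Constrain F0 by culturing sorted bright and dim founders separately. Compute Q = (M − B) × 2^n/F0 for each CD138 bin, using only generations predicted to remain above background. Q below one suggests extra loss, and Q above one suggests synthesis.

The last step is a proposed control. The underlying evidence is correlative and from one reporter line, so she must measure the effect's size herself.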